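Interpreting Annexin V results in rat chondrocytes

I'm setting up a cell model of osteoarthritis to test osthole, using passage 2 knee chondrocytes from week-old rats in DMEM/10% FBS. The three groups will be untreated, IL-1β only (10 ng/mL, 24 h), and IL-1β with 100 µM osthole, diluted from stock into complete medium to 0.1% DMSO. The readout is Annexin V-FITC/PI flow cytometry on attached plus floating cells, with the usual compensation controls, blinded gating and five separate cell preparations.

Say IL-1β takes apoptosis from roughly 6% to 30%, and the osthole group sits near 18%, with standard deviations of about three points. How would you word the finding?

I would write: "Osthole (100 µM, in 0.1% DMSO) reduced apoptosis in IL-1β-treated rat chondrocytes from about 30% to 18% at 24 hours, compared with 6% in untreated cells (five independent preparations, SD about 3 percentage points)." That is partial protection, removing about half of the IL-1β-induced increase. Add the confidence interval and P value from an analysis matched by preparation.

The 12-point drop is about four standard deviations, well beyond the scatter between preparations. Collecting floating cells means that detached, dying cells are counted, and blinded gating keeps expectation out of the percentages.

Only the osthole group receives DMSO, so could the solvent be responsible? It would have to block half of the cytokine's effect by itself. At 0.1% for a day, DMSO generally has little effect on chondrocyte survival, and substantial anti-inflammatory or toxic effects usually need several times more. Matching DMSO across the groups is easy and customary when you set up, but a small solvent effect in either direction would not change the conclusion that osthole protects these cells.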